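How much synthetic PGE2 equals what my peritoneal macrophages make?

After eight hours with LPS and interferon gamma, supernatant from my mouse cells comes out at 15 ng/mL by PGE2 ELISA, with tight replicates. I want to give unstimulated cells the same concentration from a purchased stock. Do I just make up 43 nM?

Your conversion is right, but 43 nM may be too much. These kits can overread activated macrophage medium, probably by picking up related cyclooxygenase products. Ask a facility for liquid chromatography with tandem mass spectrometry, with a known PGE2-d4 spike before extraction and PGD2 separated on the column. Dose from the concentration their calibrated PGE2/PGE2-d4 ratio gives. Reports of this bias conflict, so test split samples both ways. Without access, treat 43 nM as a probable ceiling and titrate down threefold across a hundredfold range, claiming no exact match.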